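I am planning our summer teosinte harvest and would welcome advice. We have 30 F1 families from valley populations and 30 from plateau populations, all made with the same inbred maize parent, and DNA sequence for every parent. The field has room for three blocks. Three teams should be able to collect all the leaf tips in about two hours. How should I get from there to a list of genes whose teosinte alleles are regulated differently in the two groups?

An allelic ratio cancels only those influences that multiply both alleles by the same amount. Light, temperature and the clock can affect each allele differently, so within your two hours, more genes could vary with sampling order than with origin. That estimate rests on limited field evidence, and order also tracks position, so measure it in your own harvest.

Start with the layout, which matters most. Pair each valley family with a neighbouring plateau family and randomise the pairs within blocks. Every team should collect pair by pair, writing down order, time, team and position. Do not let anyone finish one group first.

Next, identify SNPs in the parental DNA and phase them against the maize parent. Swap alleles in the reads, remap, and drop reads that map differently. Retain SNPs that show both alleles in a sample, with at least ten reads and an absolute log2 ratio under two. These limits sacrifice extreme real imbalance. Count each assignable read once per gene.

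Before testing, graph origin against order. If the groups ended up in separate stretches, regression cannot reliably untangle them. Describe the contrast as confounded and repeat the harvest.

If they overlap, use precision weights to fit:

log2(teosinte/maize) = origin + block + team + cubic polynomial of order within team + source latitude.

Use a simpler curve if a team has few samples. Present the number of order-dependent genes beside the number differing by origin, and show how adjustment changes the origin effects.

Finally, check for log ratios roughly symmetric around zero, variation above counting noise, and closest agreement where siblings share haplotypes. These establish sound counting, although a confounded harvest could pass them all.

The genes that remain support cis-regulatory divergence in leaf tips in that environment. Whether they are adaptive is a separate question.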